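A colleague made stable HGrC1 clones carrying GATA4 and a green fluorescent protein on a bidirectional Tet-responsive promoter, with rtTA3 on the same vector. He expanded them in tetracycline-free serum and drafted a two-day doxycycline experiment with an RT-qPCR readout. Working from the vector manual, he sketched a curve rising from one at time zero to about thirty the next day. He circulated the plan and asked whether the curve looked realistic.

The curve is probably wrong because it leaves out the host. HGrC1 was immortalized using Tet-Off and expresses tTA, which activates his promoter when doxycycline is absent. With the drug, tTA lets go and rtTA3 binds instead. He should expect a high start and a roughly level course, shifting with the activators' relative strength. His serum offers no protection, since it leaves tTA fully active.

Continuous expression from such vectors has been reported in HGrC1. The level course and any growth effects are inferences, which he should check as follows.

1. He should read the line's derivation and list every introduced regulator, along with the promoters driving the immortalizing genes. This step changes the prediction most.

2. He should transfect parental cells with a Tet-responsive reporter containing no rtTA. Strong signal that falls with doxycycline points to tTA. Any PCR for tTA also belongs on parental cells, because his clones contain the closely related rtTA3.

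3. He should pilot the full vector with and without drug at 0, 24 and 48 hours. With ΔCt defined as transgene Ct minus reference Ct, induction is 2^(untreated ΔCt − treated ΔCt). He must inspect baseline ΔCt and fluorescence, since setting time zero to one conceals existing expression. A ratio near one suggests an already active promoter if transcript is plentiful, and failed delivery or activation if it is scarce.

4. He should measure parental growth with and without doxycycline. If tTA drives the immortalizing genes, the drug could alter proliferation regardless of GATA4.

5. If tTA is active, he should match the design to his goal. For sustained expression, he can compare several clones with identically selected clones expressing only the fluorescent protein. For a defined onset, he needs a cumate switch, transient transfection or a host without tTA.

He should call a sample uninduced only if its expression is a small fraction of the induced level.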